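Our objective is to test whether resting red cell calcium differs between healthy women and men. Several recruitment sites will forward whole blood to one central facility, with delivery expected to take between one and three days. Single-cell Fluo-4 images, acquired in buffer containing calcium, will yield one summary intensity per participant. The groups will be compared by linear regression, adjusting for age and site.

Ambient transport in heparin or EDTA is excluded, because such storage elevates resting fluorescence within three days, and site adjustment cannot recover fresh values. The contributions of calcium and dye behavior to this increase remain uncertain. Sites will instead dispatch citrate-phosphate-dextrose-adenine blood at 4°C for measurement within 72 hours.

As published findings vary between laboratories, a preliminary session will compare blood handled this way with fresh samples from the same individuals. We will proceed if hemolysis is similar and signal discrepancies, including their spread, are minor beside the target difference. Otherwise, we will draw participants at the facility.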